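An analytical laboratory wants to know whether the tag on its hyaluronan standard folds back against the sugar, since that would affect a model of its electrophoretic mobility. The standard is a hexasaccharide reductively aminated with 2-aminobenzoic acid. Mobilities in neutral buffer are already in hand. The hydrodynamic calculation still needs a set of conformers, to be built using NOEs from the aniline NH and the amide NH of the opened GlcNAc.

Those NOEs require slow solvent exchange. Taking the aniline's rate as kA[H+] and the amide's as kB[OH−], the two balance at pH = [pKw + log10(kA/kB)]/2. Tabulated constants suggest 7.5 to 8, but can miss by nearly two units, making exchange losses resemble an absence of contacts. Start instead from 9.4, a value known for just one related compound. Scan pH 6 to 10 by 1D NMR, and measure NOEs where the fainter NH peaks. Use the conformers for neutral mobility only if proton and carbon shifts barely differ from their pH 6 values.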